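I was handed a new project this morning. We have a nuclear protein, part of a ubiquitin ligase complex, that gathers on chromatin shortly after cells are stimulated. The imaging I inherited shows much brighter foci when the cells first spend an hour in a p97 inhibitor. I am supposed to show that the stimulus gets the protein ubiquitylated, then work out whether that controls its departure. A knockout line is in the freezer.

My instinct is to copy the imaging conditions, but bright foci only tell me where the protein sits. During that hour, ubiquitin is probably getting stuck in conjugates all over the cell. With little left for the response, I could have more protein on chromatin and far less ubiquitin on it. Swapping to MG132 would carry the same risk.

So my first blot will be drug-free. I'll try 5, 15, 30 and 60 minutes to find the peak, using denaturing lysis and nuclease before the pulldown so I don't discard the bound protein.

Do I need the drug at all? If so, I'll run vehicle, pretreatment, and dosing at or just after stimulation side by side. Dosing late is only an untested idea, and it has to beat vehicle to earn a place. Every condition gets an unstimulated partner. For each lane I'll calculate ubiquitin over recovered target, scaled so that unstimulated vehicle equals one.

I shouldn't assume suppression either. Labs disagree, and the case rests on a couple of UV substrates in whole-cell samples, with depletion inferred. A briefer dose, later harvest or chromatin fraction might look different. I'll blot for another induced substrate and for free ubiquitin. If both drop, a general shortage becomes believable.

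For the departure question, I need a mutant that cannot be ubiquitylated, put back into the knockout beside a wild-type rescue. The bare knockout won't do, since the ligase's other substrates would lose their modification too. Once I know the mutant joins its complex and those substrates still get modified, I can compare residence times.

Last, I'll put the inhibitor on the mutant cells and follow downstream recruitment. Whatever gets worse there cannot be blamed on trapping my protein's own conjugates.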